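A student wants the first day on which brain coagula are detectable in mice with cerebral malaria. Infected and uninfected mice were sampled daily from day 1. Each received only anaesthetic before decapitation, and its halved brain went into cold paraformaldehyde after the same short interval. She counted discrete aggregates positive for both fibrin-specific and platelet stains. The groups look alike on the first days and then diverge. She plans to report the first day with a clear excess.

A hasty correction that moved her date earlier to allow for washout would compensate for a loss that never happened.

To see why, let C be the disease-related coagula present at death, f the fraction left after any flushing, and B the background, including post-mortem clots. Infected brains yield fC + B and controls yield B, so the expected difference is fC.

When animals are perfused, f is probably small for early, drifting coagula and larger for lodged thrombi. Heparin pretreatment can also reduce C. The difference then emerges late, and an unperfused readout is needed.

These brains went from decapitation into fixative, with no anticoagulant or flush. Thus f is 1, and the difference estimates C. Equal handling delays make B comparable, while the double stain distinguishes aggregates from retained plasma.

She should proceed as planned. She calculates one aggregate density per mouse, compares infected with uninfected animals at each day, and reports the first clear excess with its uncertainty. The initial negative days show that sampling began early enough to bracket first detection.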